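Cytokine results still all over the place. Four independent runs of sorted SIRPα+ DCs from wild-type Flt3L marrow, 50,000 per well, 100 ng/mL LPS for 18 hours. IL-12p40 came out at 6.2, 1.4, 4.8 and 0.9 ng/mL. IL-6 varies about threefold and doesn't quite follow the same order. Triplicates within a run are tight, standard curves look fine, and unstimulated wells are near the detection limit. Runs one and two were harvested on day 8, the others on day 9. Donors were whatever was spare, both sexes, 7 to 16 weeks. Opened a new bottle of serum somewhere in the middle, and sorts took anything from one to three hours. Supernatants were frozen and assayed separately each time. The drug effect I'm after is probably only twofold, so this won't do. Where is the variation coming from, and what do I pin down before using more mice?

Most likely the DCs differ in state or composition each run, with separate ELISAs adding noise. Tight triplicates argue against pipetting, and neither harvest day nor a single serum switch explains the alternating high and low results.

I'd work through these in order:

1. Re-assay all the saved supernatants on one plate at two dilutions. This costs no mice, and if the spread collapses, the assay was responsible.
2. Compare the results with your sort records, since handling is my main suspect. Keep cells cold, collect into serum-rich medium, standardise sort time, and recount live cells before plating, because sorter counts can mislead. Rest them for two hours before stimulating.
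3. Add CD115 and CX3CR1 to your panel and sort double-negative cDC2s. Double-positive precursors can fill half the MHCII-high SIRPα+ gate, and a varying share could shift cytokine output, so record it each run.
4. Fix seeding density, harvest day, and serum and Flt3L lots. Record CD83, CD86 and MHCII, as spontaneously matured DCs can respond poorly despite quiet baselines.
5. Use single-use aliquots of one ultrapure LPS lot, vortexed well, and titrate once to check that 100 ng/mL is on the plateau.
6. Stick to one sex at 8 to 12 weeks, and freeze marrow for troubleshooting. If sorting remains erratic, switch to magnetic depletion, removing the precursors too.

You don't need identical runs to see a twofold effect. Put vehicle and drug on the same cells from each mouse, assay them together, and analyse paired log values. Pilot three cultures and use the spread of those ratios to set mouse numbers.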